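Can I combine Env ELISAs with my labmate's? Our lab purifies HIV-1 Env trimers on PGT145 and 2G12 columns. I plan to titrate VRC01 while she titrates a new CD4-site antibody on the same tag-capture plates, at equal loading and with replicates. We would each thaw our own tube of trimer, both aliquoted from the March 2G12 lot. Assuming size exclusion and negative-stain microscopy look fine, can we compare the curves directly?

Yes. Extra checks are needed when Env preparations come off different antibody columns, because the column can shift binding at faraway epitopes while the trimers still look native under the microscope. Your two tubes are aliquots of one lot, so whatever population the 2G12 column recovered, you both have it. The PGT145 column plays no part in this experiment, and size exclusion and microscopy remain suitable checks of overall shape. Run the plates as planned, record the lot and column in your methods, and compare the curves directly.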